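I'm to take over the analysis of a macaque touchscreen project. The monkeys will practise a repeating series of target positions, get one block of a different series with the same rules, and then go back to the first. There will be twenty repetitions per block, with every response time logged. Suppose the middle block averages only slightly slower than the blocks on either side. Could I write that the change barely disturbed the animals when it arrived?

I couldn't write that from three averages. A brief, large slowdown and a steady, small one can give the same mean. In young adult humans, anticipatory gaze can start following a new sequence within two or three repetitions, and turn back as quickly. Even there, the size of any response time bias is unsettled. For macaques, I should treat quick adjustment as a risk and assume nothing about its timing.

I'll keep the block contrast and plot each animal's median correct time per repetition. For all three blocks I'll take the first two repetitions minus the last two, then subtract the training value from the others to allow for drift.

If the early trials are meaningfully slower, I'll try an unvalidated extra score: the first two changed repetitions minus the first two of the final training block. It needs a split-half reliability check. I'll also trim the return baseline until it levels off.

I'll write "barely disturbed" only if the curves are precise and flat. If there is a clear early peak, I'll report both scores.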